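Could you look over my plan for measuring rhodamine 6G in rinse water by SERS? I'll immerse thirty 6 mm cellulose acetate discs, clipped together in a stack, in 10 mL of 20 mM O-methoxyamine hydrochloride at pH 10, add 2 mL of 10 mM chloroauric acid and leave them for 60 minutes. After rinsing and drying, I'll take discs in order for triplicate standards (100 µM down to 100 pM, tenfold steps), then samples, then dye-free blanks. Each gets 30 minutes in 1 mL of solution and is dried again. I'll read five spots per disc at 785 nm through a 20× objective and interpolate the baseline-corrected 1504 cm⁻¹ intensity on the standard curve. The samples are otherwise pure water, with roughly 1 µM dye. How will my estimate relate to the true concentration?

Interpolation requires equally enhancing discs, so gold delivery matters first. The bath holds 20 µmol, about 4 mg, but each disc's few microlitres of pore liquid contain only roughly 1 µg. The rest must diffuse in. Reductant is in tenfold excess, and at pH 10 probably consumes the gold within minutes. Diffusion over that time covers roughly half a millimetre, against a 3 mm radius and a stack several millimetres thick. Once formed, particles penetrate more slowly still. Exposed end faces and rims will therefore gain gold while interior faces remain nearly bare.

Taking discs in order ties this variation to concentration. The first 100 µM standard gets a good surface, most of the 21 standards and the samples get poor ones, and a blank gets the other good face. The 1 µM standards, discs 7 to 9, roughly mirror samples at 22 to 24, but matching depth helps little if both signals approach noise.

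The estimate will probably be unquantifiable or erratic, potentially wrong by tenfold or more, with its direction depending on disc and spot position. Coat the discs separately with agitation, confirm uniform response at 1 µM, and randomize their assignment.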